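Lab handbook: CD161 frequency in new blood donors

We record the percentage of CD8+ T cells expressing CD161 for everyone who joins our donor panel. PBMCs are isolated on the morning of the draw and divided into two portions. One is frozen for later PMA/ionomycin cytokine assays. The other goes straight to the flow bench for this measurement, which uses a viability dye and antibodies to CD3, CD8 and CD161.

The usual approach is to stain CD161 on intact cells, and its flaw is that it misses any protein that has left the surface. This matters after strong stimulation, such as 12 hours of PMA/ionomycin, when CD161 is apparently internalized and positive cells are undercounted. In that setting, adding clone DX12 with the cytokine antibodies after permeabilization recovers at least part of the signal.

The portion measured here goes directly from isolation to staining. Its cells are resting, so ordinary surface staining is the right choice.

1. Wash the cells in protein-free PBS and apply the viability dye as its manufacturer directs. Dead cells bind antibodies nonspecifically and must be excluded.
2. Wash into staining buffer and block Fc receptors. This limits unwanted antibody binding to monocytes and other cells in the preparation.
3. Set aside cells for a fluorescence-minus-one control containing everything except anti-CD161. This shows where the negative population ends.
4. Add titrated antibodies to CD3, CD8 and CD161, and incubate for 30 minutes at 4°C in the dark. All three markers are accessible on resting cells, so no permeabilization is needed.
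5. Wash twice in staining buffer to remove unbound antibody. Acquire promptly, while viability is high, and run single-stain controls to correct for spillover.
6. Gate on single, live CD3+ CD8+ lymphocytes, then set the CD161 boundary using the control. Requiring CD3 excludes NK cells, which can express both CD8 and CD161.
7. Divide the CD161+ CD8+ T cell count by the total CD8+ T cell count and multiply by 100. Enter this as surface CD161 on unstimulated cells, so that anyone using the donor record knows what was measured.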